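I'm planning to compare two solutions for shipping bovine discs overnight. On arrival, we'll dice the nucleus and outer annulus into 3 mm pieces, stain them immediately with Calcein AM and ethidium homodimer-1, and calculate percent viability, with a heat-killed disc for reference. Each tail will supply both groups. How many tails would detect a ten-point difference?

That calculation assumes your dyes can find cells equally well in loose and compact tissue. When a probe is held back by its target's surroundings, the count comes out low, and replication only makes the wrong number more precise. Electron microscopists see this when gold-tagged antibodies barely label kidney basement membrane despite working on cell surfaces, probably because the matrix excludes them.

For you, the vulnerable probe is Calcein AM, which probably enters outer annulus poorly. It misses live cells even in diced tissue, while ethidium goes on marking dead ones. Both solutions could appear to destroy the annulus, with readings near 3% for tissue that is about 90% alive.

Fix that before choosing a sample size. Pretreat all pieces with Collagenase P at 1 mg/mL in serum-free DMEM for an hour at 37°C. Schedule a fresh dissection for each staining day, because your killed reference has no live cells to miss. Once every fresh region scores above roughly 85%, run a shipping pilot with digestion and calculate the number of tails from the spread of its paired differences.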